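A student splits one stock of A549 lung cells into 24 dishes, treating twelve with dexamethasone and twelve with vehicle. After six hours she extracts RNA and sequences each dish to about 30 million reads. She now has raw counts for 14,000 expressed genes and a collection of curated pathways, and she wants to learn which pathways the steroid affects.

Question 1. With twelve dishes per group, why might standard gene-set enrichment analysis (GSEA) mislead her?

Answer. Dishes from one stock can be extremely similar. A gene with mean count μ and dispersion α has variance σ² = μ + αμ², and GSEA scores it as SNR = (μ1 − μ2)/(σ1 + σ2). When α is small, this signal-to-noise ratio rises with abundance. At α = 0.001, a doubling works out to roughly 3 at 100 reads and 10 at 10,000. A few abundant responders can thus carry a whole pathway. Shuffling the dish labels removes such scores from the null distribution, so even pathways with no excess of responders appear significant. Having many dishes does not cure this.

Question 2. How should she choose the test?

Answer. She first estimates gene dispersions from the raw counts with edgeR, treating values of about 0.01 or less as a strong warning. Next she calculates SNR from median-of-ratios normalized counts, orders genes by mean count, and draws one SNR boxplot per 1,000 genes. Widening below a few tens of reads is normal, but continued widening indicates bias. This plot decides intermediate cases.

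If she sees bias, she submits all 14,000 genes, ordered by signed SNR, to preranked GSEA with gene-set permutation. She selects the classic, unweighted statistic so that only ranks count. If the spread is flat and most dispersions exceed 0.1, phenotype permutation is reasonable.

Question 3. How should she verify the hits?

Answer. She inspects each leading edge, meaning the genes driving the enrichment, for reliance on a few high-count genes. She can also test size-matched random sets, almost none of which should reach a false discovery rate below 0.05. Random sets cannot expose the inflation that correlated genes cause under gene-set permutation, however. It is unsettled which permutation type controls errors better overall, so she retests her key pathways with camera, which accounts for correlation.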